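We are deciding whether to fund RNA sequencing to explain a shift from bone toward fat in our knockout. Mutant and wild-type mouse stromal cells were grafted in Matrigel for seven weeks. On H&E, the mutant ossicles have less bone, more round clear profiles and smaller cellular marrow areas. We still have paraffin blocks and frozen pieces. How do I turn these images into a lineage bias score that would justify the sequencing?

Most people would divide clear area by bone area and compare genotypes. However, unresorbed gel can pass for fat, so a mutant that simply replaces less Matrigel could score as adipogenic. You would then be sequencing to explain a fate switch that never happened.

Validate the numerator first. Run perilipin on the blocks and Oil Red O on the frozen pieces, since paraffin processing strips lipid. Take a fat pad through each procedure as a positive control. Score only profiles outlined by perilipin and corroborated by lipid staining, then calculate confirmed adipocyte area divided by total graft area for each graft. Report bone and unstained spaces separately. Evidence for gel mimicry is narrow and indirect, and your ossicles may contain real fat, so the stains must decide.

Next, confirm with a donor marker that the fat and bone came from your cells. Before scoring marrow area, exclude infiltrate by finding sinusoids, megakaryocytes and developing blood lineages.

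If neither genotype has confirmed fat, investigate the bone deficit and test adipogenic capacity separately.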